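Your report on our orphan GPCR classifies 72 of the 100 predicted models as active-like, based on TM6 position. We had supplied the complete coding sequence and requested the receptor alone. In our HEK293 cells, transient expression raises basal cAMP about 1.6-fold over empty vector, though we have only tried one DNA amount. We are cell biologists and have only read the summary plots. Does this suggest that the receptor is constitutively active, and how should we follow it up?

It may be constitutively active, but your cAMP result is the evidence for that, and it is preliminary. The 72 of 100 does not measure time spent in the active state. Given the complete sequence, AlphaFold 3 can put the disordered C-terminal tail in the G protein cavity, where it may hold TM6 open even at low confidence. Ask us to check for this and predict again with the sequence cut just after helix 8. If the opening disappears, the tail was probably responsible. Either way, follow up in cells.

- Titrate receptor DNA over five or six amounts, keeping total DNA constant, in three independent experiments. Basal cAMP should rise with surface expression, measured using an extracellular tag.
- Include empty vector, the β2-adrenergic receptor as a benchmark and a signaling-impaired mutant, usually at the DRY arginine, with comparable surface expression.
- Repeat in serum-free buffer after washing, since an agonist in the medium can mimic constitutive activity.

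An expression-dependent rise that survives washing and disappears in the mutant would make a good case, although a ligand made by the cells would remain possible.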